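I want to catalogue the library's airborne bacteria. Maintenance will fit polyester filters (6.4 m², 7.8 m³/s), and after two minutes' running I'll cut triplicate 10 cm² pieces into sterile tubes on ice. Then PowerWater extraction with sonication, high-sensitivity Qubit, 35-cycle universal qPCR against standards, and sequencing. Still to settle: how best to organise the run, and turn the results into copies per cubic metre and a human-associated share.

Two minutes passes 936 m³ through the filters, but only 0.15 m³ through each piece. Would that outweigh DNA from the polyester, handling and reagents? Assuming roughly 10⁴–10⁵ copies/m³, incomplete capture, extraction losses and aliquoting leave perhaps a few to a few hundred copies per reaction, comparable to background. Qubit will probably read nothing, and installers' skin bacteria would inflate the human-associated share.

This run cannot reliably give either figure. I should sample for days to weeks (one week gives about 740 m³ per piece), using the two-minute pieces as field blanks alongside unused-filter and extraction blanks. Then I can divide blank-corrected copies by air volume and assign sources after screening out contaminants.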